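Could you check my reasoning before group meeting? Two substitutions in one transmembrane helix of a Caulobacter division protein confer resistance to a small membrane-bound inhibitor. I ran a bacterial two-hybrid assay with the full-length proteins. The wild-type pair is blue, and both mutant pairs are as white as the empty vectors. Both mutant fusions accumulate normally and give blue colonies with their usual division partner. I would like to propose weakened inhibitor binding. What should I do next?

Colour in this assay arises when two proteins bring adenylate cyclase fragments together, restoring cyclic AMP production and switching on beta-galactosidase. White colonies mean that association has fallen below detection or that a fusion is faulty. Your abundance and partner controls argue against a faulty fusion.

Helix substitutions cause trouble when the full-length signal stays unchanged, because that colour can conceal lost recruitment in native cells. One then needs imaging and a retest with just the localizing segment before suggesting an overactive target. Your mutants drop to background, so the assay has already exposed the defect. Read it in the usual way, without searching for a shorter probe.

Repeat with independent transformants, keeping positive and empty-vector controls on the same plate. Then confirm by co-immunoprecipitation in Caulobacter, expressing recovery relative to wild type across biological replicates.

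At the meeting, say that the substitutions reduce interaction with the inhibitor and that this probably explains resistance. Avoid claiming that binding is zero, since plate colour does not measure affinity.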